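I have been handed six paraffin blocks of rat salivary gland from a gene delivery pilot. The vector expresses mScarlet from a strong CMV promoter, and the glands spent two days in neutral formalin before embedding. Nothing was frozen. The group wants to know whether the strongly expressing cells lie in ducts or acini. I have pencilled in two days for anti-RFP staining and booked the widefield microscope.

I should look before staining. Abundant mScarlet, like TagGFP2, can still fluoresce after two days in formalin and paraffin embedding, and heated antigen retrieval could destroy what remains. I will dewax in xylene, rehydrate through ethanols to water, mount in aqueous DAPI antifade and image beside an untreated gland at identical settings. That takes about an hour.

The evidence comes from mouse lung, and other labs' results vary even with strong expression. I will therefore check against an immunostained neighbouring section from a known positive, and stain wherever signal is weak or missing.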